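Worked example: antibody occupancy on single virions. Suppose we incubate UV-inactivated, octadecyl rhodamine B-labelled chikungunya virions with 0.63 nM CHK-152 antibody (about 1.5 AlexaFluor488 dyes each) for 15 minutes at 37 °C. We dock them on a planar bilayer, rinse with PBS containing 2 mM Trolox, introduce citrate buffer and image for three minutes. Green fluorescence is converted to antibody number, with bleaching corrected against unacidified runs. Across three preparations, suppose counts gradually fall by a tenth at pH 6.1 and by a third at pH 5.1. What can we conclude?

Let's start with what the camera measures, which is green photons from a spot. That depends on how many dyes are there and how bright each is. So we imagine that no antibody leaves, and ask whether we could still lose a third of the signal.

Could acid dim the dye? We would need a 10% loss of brightness at pH 6.1 and about 33% at pH 5.1. Fluorescein could readily do that, but AlexaFluor488 is essentially insensitive to pH from about 4 to 10. Protonation would also give us a step as the buffer arrives, whereas we see a gradual decline. With about 1.5 dyes per antibody, changes in self-quenching should be small too, and ordinary bleaching is already corrected for. Dimming is a poor explanation.

What about the rhodamine? It can accept energy from the green dye, so its movement could alter our signal. However, when it escapes into the bilayer at hemifusion, that quenching is relieved. This would brighten the green spot and, if anything, hide some antibody loss.

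Could antibodies leave the spot while still bound? After full fusion, envelope proteins might carry them into the bilayer. To explain everything, that would have to remove a third of the bound antibody at pH 5.1, despite CHK-152 inhibiting fusion. We would expect losses tied to individual fusion events, with steady counts on the other particles. That fits a gradual per-particle decline less well, and our red channel already lets us check by separating fusing from non-fusing virions.

We can reasonably conclude that acidification promotes CHK-152 dissociation, with roughly a tenth lost at pH 6.1 and a third at pH 5.1 over three minutes, relative to unacidified runs. Most antibody stays bound. These counts do not tell us whether acid weakens the binding contact directly or rearranges the envelope proteins.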